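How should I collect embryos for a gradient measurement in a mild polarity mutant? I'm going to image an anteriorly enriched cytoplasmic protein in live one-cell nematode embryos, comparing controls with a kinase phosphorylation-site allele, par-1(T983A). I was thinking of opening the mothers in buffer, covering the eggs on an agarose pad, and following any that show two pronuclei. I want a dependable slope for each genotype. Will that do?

Tighten your entry rule so that the maternal pronucleus must already be moving toward the paternal one when the coverslip goes on. An egg can show two pronuclei before that movement starts, so your rule admits embryos that will do much of their polarizing pressed under glass. With this allele, compressed embryos can yield variable slopes. The error has no dependable direction, and your controls may not share it. Leaving eggs in the uterus longer is the sensible opening move, since it avoids both of the plausible culprits, early squeezing and early handling.

Dissect in M9, use 2% agarose and image at 20°C. Stage by transmitted light straight away, before looking at the reporter, with one standard for both genotypes. Embryos further into migration are fine provided they haven't passed your measurement stage. Skip any that are too young or hard to call, and don't return to them later.

Take every slope at the same stage, for example pronuclear meeting. Even late-mounted mutants have a shallower gradient than controls, and it flattens further in mitosis.

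Before committing to a full dataset, test your own setup. Mount some embryos of each genotype before migration and some during it, both on plain pads and with spacers thicker than the egg. Compare the mean slope and its spread at meeting, then choose accordingly.

- If only early embryos on pads are shifted or more scattered, pressure is the likely cause. Mount late, or try spacers when you need to film polarity forming.
- If early embryos differ on both mounts, look to handling or time outside the mother. Mount late, as spacers alone are unlikely to help.
- If even late embryos differ between pads and spacers, try spacers for the main experiment.
- If mounting makes no difference, go ahead with the collection you first proposed.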